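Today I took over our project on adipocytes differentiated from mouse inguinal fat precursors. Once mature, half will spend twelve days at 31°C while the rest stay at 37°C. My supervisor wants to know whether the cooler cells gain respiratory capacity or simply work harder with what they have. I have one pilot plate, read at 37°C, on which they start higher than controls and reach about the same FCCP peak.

I should measure both culture groups side by side at 31°C and again at 37°C. Those four conditions matter more than any other refinement. I expect basal respiration to be around 2.5 times higher in adapted cells at either temperature, but their higher maximum may show only at 31°C. Warming seems to drive them close to their limit, for reasons still unknown, so repeating the pilot would not answer the question.

1. I will culture cut plate halves in separate incubators and rejoin them for each assay, normalizing to DNA because cell numbers drift. Replating onto adhesive-coated wells, inverted overnight, would control numbers better, but I prefer to avoid the risk of dedifferentiation.
2. Each plate will equilibrate for about 90 minutes without CO2 at its assay temperature.
3. I will begin with 1 µM FCCP and titrate it in every condition as a precaution.
4. Subtracting each well's rotenone/antimycin-resistant rate from its initial and peak FCCP rates will give basal and maximal respiration. A shared background will not do, since it can be higher in adapted cells at 31°C. Spare capacity is maximal minus basal.
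5. I will compare groups within each assay temperature and test the culture-by-assay temperature interaction separately for each parameter. If basal divided by maximal approaches one in the warmed cells, I will suspect masking.
6. For independent support, I will measure the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration in isolated mitochondria, and respiratory complex subunits. Increases would back a real gain.

Meanwhile, I will tell my supervisor that basal respiration rose and that maxima were similar at 37°C, where an increase can be hidden. Capacity and reserve stay open until the 31°C run. This behavior is known from one laboratory's mouse cultures, so I need to establish its size in ours. I will not extend it to brief cooling or UCP1-driven thermogenesis.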